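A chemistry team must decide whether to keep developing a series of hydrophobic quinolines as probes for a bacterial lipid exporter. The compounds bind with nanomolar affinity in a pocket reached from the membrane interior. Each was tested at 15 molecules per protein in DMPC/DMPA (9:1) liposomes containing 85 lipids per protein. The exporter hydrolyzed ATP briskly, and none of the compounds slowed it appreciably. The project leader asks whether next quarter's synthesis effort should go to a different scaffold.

**1. Do these data justify abandoning the series?**

They do not, because even a good inhibitor could give this result. Short, saturated lipids can keep an enzyme active while pushing the effective dose from around ten molecules per protein into the hundreds. Poor entry into the bilayer is a possible cause. How widely this happens is uncertain, so the team must test its own compounds.

**2. Which measurement should decide the synthesis budget?**

Reconstitute the exporter in POPE/POPG (4:1) alongside the original mixture, with 85 lipids per protein in each. Titrate from equimolar compound to at least a 300-fold excess, preincubate for one hour at room temperature, and normalize each series to its own solvent control. Low-dose inhibition in the native-like lipids argues for keeping the scaffold. Failure in both supports moving on.

**3. Could the team simply add more compound to the existing liposomes?**

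The answer would be ambiguous. Compound could make up 300/(300 + 85), or 78%, of the membrane's small molecules at the top dose, so lost activity might reflect aggregation or bilayer damage.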